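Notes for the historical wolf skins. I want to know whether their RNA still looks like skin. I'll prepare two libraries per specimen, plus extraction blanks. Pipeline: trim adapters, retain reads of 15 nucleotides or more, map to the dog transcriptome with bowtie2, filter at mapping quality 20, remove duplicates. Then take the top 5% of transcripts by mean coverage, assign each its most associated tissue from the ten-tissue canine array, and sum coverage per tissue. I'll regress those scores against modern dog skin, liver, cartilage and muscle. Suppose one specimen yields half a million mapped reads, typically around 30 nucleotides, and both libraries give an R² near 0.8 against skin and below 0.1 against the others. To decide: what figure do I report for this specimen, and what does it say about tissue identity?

If the skin assignment were wrong despite clean blanks and agreeing libraries, the cause would have to be something both libraries share, such as mapping or scoring.

Fragments of 15 nucleotides can match the wrong transcript by chance. Here, however, typical reads are around 30 nucleotides, which is usually enough to identify a gene, and the quality filter removes many ambiguous placements. To create the result, the short minority would have to dominate the highest-coverage transcripts and do so in a specifically skin-like pattern. Scattered errors would more probably weaken the correlation, and confusion among related keratins would largely preserve the tissue signal.

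Scoring is the other candidate. Each regression has only ten points, so one large category can drive R², and the array's labels are only proxies for any tissue it lacks. Provided the modern samples are scored identically, the profiles remain comparable. A generic pattern of abundant housekeeping transcripts should also correlate with liver, cartilage or muscle, yet all three fall below 0.1. A skin-only artefact is therefore unlikely, and the scatterplot and leading transcripts will show what carries the fit.

Report R² of about 0.8 against modern dog skin, giving both library values and the positive slope, alongside R² below 0.1 for the other tissues and the half-million mapped reads. The specimen retains a reproducible RNA profile that identifies it as skin among the four tissues compared. The figure describes agreement between ten tissue scores, and does not mean that 80% of the skin transcriptome survives.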